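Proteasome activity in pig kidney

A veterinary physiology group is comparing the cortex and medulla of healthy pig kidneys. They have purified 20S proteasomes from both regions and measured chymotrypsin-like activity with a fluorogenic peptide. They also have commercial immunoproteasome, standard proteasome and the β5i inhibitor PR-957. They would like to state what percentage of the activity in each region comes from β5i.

Set the inhibitor dose on the single intermediate proteasome, β1–β2–β5i. This subtype needs more PR-957 than immunoproteasome or the double intermediate, β1i–β2–β5i. A dose just sufficient for immunoproteasome can leave it partly active, and that activity is then credited to standard proteasome. A region rich in single intermediates could look falsely poor in β5i.

Purify the reference from standard-proteasome cells strongly overexpressing β5i, and confirm by immunoblot that β5 has been completely replaced. Titrate all four subtypes and both extracts from about 10 nM to 10 µM, matching enzyme concentration and pre-incubation. Choose a dose that fully blocks the single intermediate but spares standard proteasome.

At that dose, calculate I = 1 − treated rate/vehicle rate. The β5i share is (I_sample − I_standard)/(I_reference − I_standard). Immunoproteasome as the reference gives the lower estimate, and the single intermediate gives the upper one.

The evidence is limited to engineered human cells, so use pig references where possible and measure the shift yourself. Also test whether immunodepleting β5i reduces the resistant activity.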